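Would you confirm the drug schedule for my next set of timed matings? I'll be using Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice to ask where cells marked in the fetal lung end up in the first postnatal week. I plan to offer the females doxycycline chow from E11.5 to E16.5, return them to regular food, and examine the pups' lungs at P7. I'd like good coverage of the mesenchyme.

Red cells arise when doxycycline lets rtTA switch on Cre, permanently activating a reporter that descendants inherit. What matters is therefore how the drug arrives during induction. When labeling starts at birth, a nursing dam's chow marks far fewer cells than injecting her pups too. Your window falls within pregnancy, when maternal chow induces well and milk plays no part. Collecting at P7 doesn't change that. Feed the chow on your planned dates, include undosed controls of the same genotype, and go ahead without injecting the pups.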